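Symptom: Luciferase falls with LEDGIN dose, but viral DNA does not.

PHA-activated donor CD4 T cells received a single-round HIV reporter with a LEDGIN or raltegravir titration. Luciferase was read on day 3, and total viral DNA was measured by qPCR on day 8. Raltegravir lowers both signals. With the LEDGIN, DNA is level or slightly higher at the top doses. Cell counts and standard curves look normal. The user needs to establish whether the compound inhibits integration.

Likely cause: The harvest came too late. Cells with active proviruses appear to be outgrown, which drains copies from the control, while LEDGIN-silenced proviruses remain. The decline with raltegravir makes leftover unintegrated DNA a less likely explanation. Normal cell counts do not exclude selection.

What will not help: Retesting day 8 DNA with an integration-specific assay leaves the bias intact, because the cell population has already changed.

Remedy: Repeat both titrations at matched IC50 multiples and collect cells around day 3. Quantify proviruses by nested Alu-LTR qPCR, normalized to a single-copy gene. Divide each value by the vehicle value and fit those ratios for potency.

Confirmation: Assay the same cultures around day 7. For each dose, calculate retention as day 7 copies divided by day 3 copies. Treated retention divided by vehicle retention tells you how many times the later harvest overstates residual integration. If it climbs with dose, your original counts describe persistence.

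Limits: This explanation is inferred from few donors. Day 3 may already include some selection, which you can check by sampling neighboring days.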